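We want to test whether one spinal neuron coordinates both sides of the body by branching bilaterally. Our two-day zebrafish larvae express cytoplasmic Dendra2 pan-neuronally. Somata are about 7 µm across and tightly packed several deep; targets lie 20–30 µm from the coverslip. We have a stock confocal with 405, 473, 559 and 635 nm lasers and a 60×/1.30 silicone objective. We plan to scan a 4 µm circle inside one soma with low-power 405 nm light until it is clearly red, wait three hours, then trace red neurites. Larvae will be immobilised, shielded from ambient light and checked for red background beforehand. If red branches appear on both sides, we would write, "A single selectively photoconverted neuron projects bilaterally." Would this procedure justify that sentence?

If one neuron branches bilaterally and you convert only that cell, you should see a red soma with red branches on both sides. But you could see much the same thing if you also converted a neighbour, with one cell projecting ipsilaterally and the other crossing the midline. The sentence therefore depends on excluding a second source of red protein.

Your background check and shielding deal with pre-existing and ambient conversion, and immobilisation limits drift. Dendra2 is also far too large to pass through gap junctions, so spread between coupled cells is not a concern.

That leaves the conversion light itself. A 4 µm circle fits inside a 7 µm soma, but only in the focal plane. Conversion at 405 nm is a one-photon process, and the pinhole restricts what you detect, not what you illuminate. Nearly the same total light passes through the planes above and below, where tightly packed cells also express Dendra2. Your high numerical aperture spreads that light quickly, so the target should be brightest, but the next cell begins only about 3.5 µm from its centre. Scanning builds up dose there and in any passing axons. The shallow depth and silicone objective improve the focus without removing these cones, and lowering the power does not improve the ratio of target dose to neighbour dose.

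Could you simply disregard dimmer cells? That is unsafe, because neurite brightness also depends on calibre and distance from the soma. A thick axon from a partly converted neighbour could rival a thin branch of your target. Over three hours, protein from both would spread into the same neuropil, where adjacent fibres can look like a fork. I cannot say how much off-target conversion you would get, but nothing in the procedure excludes it.

So the procedure would not justify that sentence, only the statement that neurons converted in that region have processes on both sides. I would instead express Dendra2 sparsely and mosaically, and convert a cell with no expressing neighbours or fibres in the light path. Take a z-stack immediately afterwards to confirm that only one cell is red, and claim bilateral projection only where both branches trace continuously back to that soma.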